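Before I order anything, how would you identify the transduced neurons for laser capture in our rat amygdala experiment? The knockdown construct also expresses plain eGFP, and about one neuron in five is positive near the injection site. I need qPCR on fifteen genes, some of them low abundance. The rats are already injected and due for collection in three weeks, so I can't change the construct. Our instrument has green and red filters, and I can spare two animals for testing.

I'd use native eGFP in unfixed, sucrose-preserved brain. Plain eGFP is usually faint in fresh-frozen sections, while fixation costs RNA you need for rare transcripts. Sucrose can keep bright cells identifiable through dehydration with RNA intact, but your construct's brightness in rat neurons needs testing.

Perfuse one test rat with cold RNase-free PBS followed by 20% sucrose in PBS. Leave a trimmed block in 30% sucrose overnight at 4 °C, and freeze in isopentane at −40 °C. Cut at 8 µm and keep slides at −80 °C for at most two days. Move them straight into 70%, 95% and two 100% ethanols, one minute each, then xylene twice for five minutes. Vacuum dry for an hour and capture within three hours. Skip cells that also glow in the red channel, as that usually means autofluorescence.

If dried cell bodies remain distinct on your instrument and leftover tissue gives a RIN near 8, choose that route. If they are too dim, perfuse the second rat with 2% paraformaldehyde and postfix for one to two hours before sucrose. Only if both are too dim would I buy a directly conjugated red anti-GFP antibody, staining fixed sections for five to ten minutes with RNase inhibitor.

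For the pilot, order slides suited to your instrument, a micro-scale RNA column kit (an FFPE kit with proteinase K only if you fix), reverse transcription reagents with random primers, and a targeted preamplification mix. Start with 200 to 300 neurons per animal, amplicons under 100 bases and 12 to 14 preamplification cycles.

Before collection day, confirm that your rarest transcript amplifies reproducibly and that eGFP RNA is strongly enriched over neighbouring negative neurons.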